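A hasty analyst might pass a herbal extract because its paraoxon-methyl reading is low. Yet gas chromatography with mass spectrometry can badly underread this pesticide residue against solvent standards, possibly because the extract interacts with a protective additive.

Likewise, DNA repair enzymes can look feeble in crude nuclear extract while purified standards perform well, probably because other proteins cover the test DNA. Both samples bring along something that the standards never meet.

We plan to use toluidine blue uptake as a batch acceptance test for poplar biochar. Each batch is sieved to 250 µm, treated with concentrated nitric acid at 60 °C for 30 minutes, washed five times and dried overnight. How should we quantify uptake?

Leftover dye would also be measured in a liquid that differs from its standards, and so could be undercounted. Here the passengers are soluble char fragments, which this oxidation can release despite washing. They apparently bind dye, moving its band about 35 nm to longer wavelengths, so poor batches could pass. A biochar-only blank removes only the fragments' own color. Issue no single-wavelength percentage before completing these checks.

1. Shake char in dye-free buffer at the test dose and duration, then centrifuge.
2. Record full spectra of that leachate, the test supernatant and a dye-only control.
3. Subtract the leachate spectrum from the supernatant's. If peak position and shape match the control, calculate uptake.
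4. If the band shifts, report that this assay cannot grade the batch.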